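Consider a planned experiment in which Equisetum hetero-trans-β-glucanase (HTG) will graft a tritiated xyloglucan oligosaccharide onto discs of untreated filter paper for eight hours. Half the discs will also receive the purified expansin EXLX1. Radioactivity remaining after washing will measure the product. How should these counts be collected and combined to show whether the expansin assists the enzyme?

The customary comparison at HTG's optimum wrongly assumes that expansin helps equally at every pH. During linear incorporation, blank-corrected control counts are C = k × v(pH) × t, for counting factor k, rate v and time t. Expansin multiplies this by s(pH), giving E = C × s(pH).

Choosing pH 5.5 maximises v, but s is then near one. It is highest at 4.5 and intermediate at 6–6.8. Isolating s requires matched pairs, and a small C permits large ratios with little extra product. Therefore, measure triplicate pairs at 4.5, 5.5, 6.0 and 6.8, reporting E/C and E − C for each.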